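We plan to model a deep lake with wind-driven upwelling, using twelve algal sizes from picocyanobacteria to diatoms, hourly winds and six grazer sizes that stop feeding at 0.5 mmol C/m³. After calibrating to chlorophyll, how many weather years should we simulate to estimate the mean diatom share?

That depends first on a setting that gives unequal competitors equal shelter from their consumers. Such shelter probably benefits whoever already gathers resources best, and extra years can't average away a bias present in all of them. Your feeding cutoff may protect picocyanobacteria enough to give a precise but low diatom share.

In a marine upwelling model, a common refuge can leave tiny cells dominant and diatoms scarcest despite plausible chlorophyll. Only a threshold rising with grazer size is known to reverse this. For a lake it remains a suspicion, so run one year with your cutoff and again with T = 0.012·V^0.27 mmol C/m³, where V is grazer volume in µm³, allowing feeding only on prey above T. Compare both with the lake's measured group biomass, then choose the number of years from the year-to-year variability of the better version.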